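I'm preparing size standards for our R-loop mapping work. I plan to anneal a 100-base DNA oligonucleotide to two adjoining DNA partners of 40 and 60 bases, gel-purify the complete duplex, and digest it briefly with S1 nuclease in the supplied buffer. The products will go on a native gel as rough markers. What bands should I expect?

Leftover single strands are the usual worry with annealed substrates, but your gel purification deals with them.

You are asking an enzyme to cut at a discontinuity and preserve what lies beside it. That can go wrong when the neighbouring structure is itself vulnerable, because the products then no longer mark the original junction. It may be why S1 shifts R-loop boundaries, and why mapping them calls for mung bean nuclease, which largely spares RNA–DNA hybrids.

All three of your strands are DNA, however, so there is no hybrid to preserve. You have a nick between two ordinary duplex arms, and cutting opposite a nick is a textbook use of S1.

Expect bands near 40 and 60 bp, with some material near 100 bp if digestion is incomplete. Use the supplier's conditions, stop the reaction with EDTA, and load the gel as planned.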